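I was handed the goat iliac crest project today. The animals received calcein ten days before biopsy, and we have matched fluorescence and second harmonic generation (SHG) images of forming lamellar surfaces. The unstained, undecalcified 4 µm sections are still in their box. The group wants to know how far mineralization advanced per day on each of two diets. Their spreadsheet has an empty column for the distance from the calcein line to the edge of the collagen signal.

I should measure to a front taken from a mineral map of each imaged section. The SHG edge is likely to include deep osteoid, which I expect to be brighter than mature bone despite its sparse fibrils. Its molecules appear ordered already, and mineral may attenuate the bone's signal. Including a band of about 8 µm would add about 0.8 µm per day. Its width varies, and some surfaces lack it, so I cannot subtract a constant. A diet that merely widened it would seem to speed mineralization.

I will get backscattered electron images of those exact sections, since consecutive cuts differ too much. I will register them on osteocyte lacunae, because osteoid may be invisible in backscatter and the outer edges need not correspond. The bordering strip with SHG but little mineral is provisionally deep osteoid. My rate is then the distance from calcein to the mineral front, defined identically for both diets, divided by ten days.

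Support for the brightness pattern is slim, so I will check the overlays in every goat.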